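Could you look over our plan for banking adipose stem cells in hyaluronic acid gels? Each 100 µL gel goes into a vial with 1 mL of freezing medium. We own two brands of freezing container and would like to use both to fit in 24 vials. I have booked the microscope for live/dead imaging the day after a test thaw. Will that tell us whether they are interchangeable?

Live/dead images arise from dyes reporting which cells are intact at that moment, so injured cells can look healthy before secretion falls, growth stalls and they die. Your containers could also differ threefold in cooling time, even if both promise 1 °C/min.

First, log a medium-filled dummy vial in each loaded container about four times. Aim for roughly 30 minutes between −10 and −40 °C, and insulate and retest if cooling is much faster. Then compare pilot gels with unfrozen ones at 24 and 96 hours for death, total cells and IL-8 release.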